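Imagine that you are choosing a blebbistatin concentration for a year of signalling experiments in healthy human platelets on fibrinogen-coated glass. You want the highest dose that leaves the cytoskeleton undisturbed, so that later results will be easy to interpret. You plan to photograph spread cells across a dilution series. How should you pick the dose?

Most of us would take the highest dose with normal confocal shape, and we would overshoot. Shape changes only above roughly 16 μM, but at 3 μM actin bundles and vinculin clusters are already looser and myosin clusters dimmer.

So stain the series together, including vehicle and 3 μM. Use τSTED for cumulative actin intensity across a bundle divided by its width, and for median myosin cluster intensity. Use STORM for vinculin cluster area and density. Choose among doses that match vehicle on all three, and because even 1 μM costs about half the force, test your candidate on microposts before committing the year.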